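A hasty geneticist, seeing dead worm embryos, would reject a mutation thought to rescue a heat-sensitive defect. Yet a genuine suppressor, recreated in a clean strain, can fail at the screening temperature and succeed slightly below it. Possibly it has lost helper variants and falls just short of permitting survival. A threshold makes "less" look like "none."

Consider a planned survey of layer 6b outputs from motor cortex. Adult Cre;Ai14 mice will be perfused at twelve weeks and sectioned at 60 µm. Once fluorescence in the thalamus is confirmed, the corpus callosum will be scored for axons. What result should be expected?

This is another pass-or-fail test set by a strong performer. Reporter brightness corresponds to the screening temperature, and sparse axons to the partial suppressor. Expect a vivid thalamus and quite possibly a blank callosum, even though axons cross, probably because they carry too little label. The survey would then omit a real output.

One well-labeled pathway does not show that another would be visible. Whereas the geneticist eases the challenge, the anatomist must strengthen the label and confine it to one side. Deliver 200 nL of a strong Cre-dependent membrane GFP virus to one motor cortex, adding larger injections in other mice. After three to four weeks, follow serial sections across the midline and through the opposite motor area.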